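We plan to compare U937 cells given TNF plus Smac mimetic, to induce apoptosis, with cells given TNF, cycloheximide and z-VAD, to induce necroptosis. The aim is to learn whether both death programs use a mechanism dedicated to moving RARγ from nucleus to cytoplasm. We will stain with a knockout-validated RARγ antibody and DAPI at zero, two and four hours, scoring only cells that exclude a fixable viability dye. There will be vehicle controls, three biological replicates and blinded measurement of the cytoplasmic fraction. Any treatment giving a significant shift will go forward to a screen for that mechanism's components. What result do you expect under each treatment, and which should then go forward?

Let's start with what could put RARγ in the cytoplasm. The knockout validation makes antibody cross-reactivity unlikely, blinding handles scoring bias, and the viability dye removes cells with ruptured plasma membranes. But that dye tells us nothing about the nuclear envelope.

With TNF plus Smac mimetic, we activate caspases, which cleave nucleoporins and lamins. The nuclear barrier becomes leaky while the plasma membrane still excludes dye, and in U937 cells this can readily happen within four hours. RARγ is only about 50 kDa, so whatever is not held on chromatin can escape. We therefore expect a shift in this arm whether or not a dedicated mechanism exists, and a screen could simply return the apoptotic machinery.

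In the necroptosis arm, z-VAD blocks that caspase route, although it does not guarantee an intact nucleus. We have also added cycloheximide, which stops translation, depletes short-lived proteins and can activate stress kinases. Losing a nuclear retention factor or changing receptor phosphorylation could move RARγ without any death signaling. We can dismiss a buildup of newly made receptor in the cytoplasm, since synthesis is blocked, but a vehicle control cannot separate the other drug effects from necroptosis. So a shift is plausible here too, though less predictable, and it might occur just as well without TNF.

We could thus get two significant, reproducible shifts with neither reflecting a mechanism dedicated to RARγ in cell death. The risk of screening for nuclear leakage or a cycloheximide response is too high to advance either treatment on significance alone. We should run the comparison with two additions: a co-stain for an unrelated soluble nuclear protein of similar size, and matched drug treatments lacking TNF, especially cycloheximide plus z-VAD. We then take a treatment forward only if RARγ moves while the marker stays nuclear, and moves further than it does with the drugs alone.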